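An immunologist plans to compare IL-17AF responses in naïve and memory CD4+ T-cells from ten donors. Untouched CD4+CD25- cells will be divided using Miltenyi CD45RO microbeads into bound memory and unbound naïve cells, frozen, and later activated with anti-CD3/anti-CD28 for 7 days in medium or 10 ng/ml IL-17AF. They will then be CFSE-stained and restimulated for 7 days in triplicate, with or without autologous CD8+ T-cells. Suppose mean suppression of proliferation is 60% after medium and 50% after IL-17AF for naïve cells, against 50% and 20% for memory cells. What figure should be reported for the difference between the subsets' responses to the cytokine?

Your readout is CFSE dilution in the CD4 cells, expressed as the reduction in proliferation when CD8 cells are added. If IL-17AF did nothing, suppression would match between medium and cytokine within each subset, even if naïve and memory cells differed at baseline. The useful comparison is therefore between the two cytokine-induced changes.

One thing that could imitate a subset difference is the separation, since only the memory cells carry CD45RO beads. However, these are roughly 50 nm biodegradable particles, and the cells then go through freezing, washing and seven days of strong activation and division before the suppression assay begins. The beads are present at the start of cytokine treatment, but any general effect is shared by the medium and IL-17AF arms. To explain your result, they would have to specifically triple the response to the cytokine, against a background of CD3/CD28 stimulation. That is unlikely, and I wouldn't discount the figure or redesign the sort for it.

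The other thing that can look like a divided CD4 cell is an unstained CD8 cell, since both are CFSE-dim. Counting them together would understate suppression, but ordinary gating on live CD4-positive, CD8-negative cells handles that. Calculating suppression against each condition's own culture without CD8 cells also accounts for differences in baseline proliferation.

IL-17AF lowers suppression by 10 percentage points in naïve cells (60% to 50%) and by 30 in memory cells (50% to 20%). You should report a 20-percentage-point greater reduction in memory cells, with a confidence interval calculated from the ten donors' paired differences after averaging the triplicates. The 30-point gap between the treated subsets would overstate it, because 10 points were already present with medium alone.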